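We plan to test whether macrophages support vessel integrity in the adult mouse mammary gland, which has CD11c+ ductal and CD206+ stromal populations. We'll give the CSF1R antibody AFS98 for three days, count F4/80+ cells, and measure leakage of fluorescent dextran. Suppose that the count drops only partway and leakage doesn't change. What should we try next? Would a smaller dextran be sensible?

Best answer: Before changing the tracer, consider what a partial fall in a mixed population means. Every group might have shrunk a little, or one might have gone while another stayed. Sharing a growth factor receptor doesn't make cells equally vulnerable to a few days without it, and a sum can't separate those possibilities.

If your stromal cells are the ones supporting vessels, and they persist, you could dismiss a role for macrophages without ever having removed the relevant ones. That is only a suspicion in mammary tissue. In the submandibular gland, brief blockade can remove most CD11c+ macrophages while relatively sparing the CD206+ cells near vessels, though both need CSF1R to develop. Even there, other labs see marked loss of both, and the disagreement is unexplained.

So find out whether your depletion is unequal. Repeat the exact regimen in a few treated and isotype mice, count each subset per gland, and examine the vessels in sections stained for IBA1 and CD206. If CD206+ cells persist by both measures, compare blockade with an ablation system that removes both populations. If both decline, make no claim of selectivity.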